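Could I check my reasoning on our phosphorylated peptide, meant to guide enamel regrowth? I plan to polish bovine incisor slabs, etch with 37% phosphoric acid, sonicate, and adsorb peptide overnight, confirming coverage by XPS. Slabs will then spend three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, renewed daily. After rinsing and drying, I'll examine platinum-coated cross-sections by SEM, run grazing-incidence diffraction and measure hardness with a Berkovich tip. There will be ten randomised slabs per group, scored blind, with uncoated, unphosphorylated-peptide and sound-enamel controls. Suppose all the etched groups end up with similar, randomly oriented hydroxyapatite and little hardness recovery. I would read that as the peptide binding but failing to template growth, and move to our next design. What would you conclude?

I start by asking where the mineral on these slabs would come from. Diffraction and SEM report crystals that are present, whether they grew from the surface or landed on it. At 2.58 mM calcium and 1.55 mM phosphate, pH 7.6 and 37 °C, the bath is strongly supersaturated, and fluoride further favours apatite. With no stabiliser listed, it could precipitate by itself between renewals. That would drain the ions needed for surface growth and drop fresh sediment on every slab daily.

Such sediment would be randomly oriented, mechanically weak and similar across groups, which is exactly your imagined result. A useless peptide would give that picture, but so could a good one that was starved and buried. The uncoated and unphosphorylated controls share the bath, while sound enamel only shows what full recovery looks like. None demonstrates that oriented growth was possible. Indeed, etched enamel exposes aligned crystals that can seed growth themselves, so finding no alignment anywhere makes me suspicious of the conditions.

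Could the measurements be hiding success instead? Underlying enamel contributes to diffraction, but it would tend to add preferred orientation, and the cross-sections help separate substrate from coating. Roughness scatters indentation values, but should not conceal substantial recovery. XPS phosphorus cannot distinguish peptide from enamel, though extra nitrogen over the uncoated control can. Later desorption is possible, but phosphorylated peptides generally grip apatite well, so I rank that lower.

I would conclude that the peptide bound initially and that templating remains unresolved. I am fairly confident that bulk precipitation is a real risk, though I cannot be sure of its speed. Before abandoning the design, I would make one change: incubate slab-free solution for 24 hours, following turbidity and filtered calcium, and lower the supersaturation if necessary until it stays stable between renewals. If the peptide still does no better than the controls in a stable bath that supports surface growth, I would move on.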